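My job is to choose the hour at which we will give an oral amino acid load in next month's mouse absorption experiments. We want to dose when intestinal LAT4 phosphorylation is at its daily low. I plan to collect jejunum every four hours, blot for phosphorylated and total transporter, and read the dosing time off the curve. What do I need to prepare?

Most people would start by scraping the mucosa, but LAT4 in scrapings can be too degraded to blot, leaving me no curve to choose from. Washed villi give quantifiable blots, although scraping itself may not explain the difference. I'll wash opened gut pieces three times in calcium- and magnesium-free PBS, rotate them for 30 minutes with 2 mM EDTA, and shake the villi into fresh PBS, all at 0–4°C. Protease and phosphatase inhibitors go in at collection and lysis. I'll pick the hour from the phosphorylated-to-total ratio in villus membranes.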